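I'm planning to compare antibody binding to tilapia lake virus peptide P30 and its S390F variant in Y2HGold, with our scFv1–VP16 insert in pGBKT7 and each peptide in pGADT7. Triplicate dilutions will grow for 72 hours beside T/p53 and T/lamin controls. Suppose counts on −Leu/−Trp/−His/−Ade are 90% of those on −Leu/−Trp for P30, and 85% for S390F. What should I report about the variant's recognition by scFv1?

A yeast two-hybrid assay reports binding by separating the two functions of a transcription factor. The pGBKT7 vector supplies the Gal4 DNA-binding domain, which places the bait at the reporter promoters, and pGADT7 supplies an activation domain attached to the prey. Growth without histidine and adenine indicates an interaction only if the bait cannot activate transcription alone.

VP16, however, is a strong activation domain that works in yeast. Your bait, Gal4 DNA-binding domain–scFv1–VP16, is therefore already a complete transcription factor. It should switch on HIS3 and ADE2 whether the prey is P30, S390F or nothing at all.

You could therefore report nothing about recognition of the variant from these counts. Values of 90% and 85% are what you would expect when nearly every cell carrying the bait can grow, with ordinary plating variation. You would see much the same if S390F abolished binding, or if scFv1 bound neither peptide. T/p53 and T/lamin can both behave perfectly without revealing this, because neither contains your bait.

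To confirm it, plate your bait with empty pGADT7, which I would expect to grow about as well on quadruple dropout. Adding 3-AT is unlikely to rescue the assay with an activator this strong. Instead, reclone scFv1 into pGBKT7 without VP16, or put the peptides in pGBKT7 and scFv1 in pGADT7. Check that each new bait stays silent with empty prey vector, include an unrelated peptide, and verify that the two peptide fusions are expressed at similar levels.

If both peptides then support specific growth, you can report that scFv1 recognises both in yeast. Since growth can saturate across quite different affinities, a claim that they bind equally well would need a quantitative measurement, such as a titration ELISA or surface plasmon resonance.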